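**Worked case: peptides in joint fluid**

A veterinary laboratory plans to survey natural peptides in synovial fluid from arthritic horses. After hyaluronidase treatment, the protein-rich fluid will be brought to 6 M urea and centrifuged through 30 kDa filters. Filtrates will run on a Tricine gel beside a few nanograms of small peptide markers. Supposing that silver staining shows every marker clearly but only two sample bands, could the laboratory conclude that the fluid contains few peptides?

Most readers would suspect that the gel had failed to hold or stain small peptides, but the clear markers answer that worry.

The markers, however, skip the step that divides the sample into a kept and a discarded part. Where adhesion affects such a division, the kept part can understate the total. In cell migration assays, for instance, counting only cells clinging beneath a membrane misses those that crossed it and dropped off.

Here the filtrate is the counted population, and the overlooked one would be peptides held by proteins or the filter. The fluid would then be wrongly described as peptide-poor.

In wound fluid, ultrafiltration in urea alone does recover peptides poorly. Adding 0.05% RapiGest surfactant or 0.1% trifluoroacetic acid beforehand yields more bands and mass spectrometry identifications, probably by reducing binding. For joint fluid this is only a suspicion, so the laboratory should re-extract before concluding anything. It should incubate matched aliquots for 30 minutes in urea alone and in urea with each additive, then filter and compare them. If extraction is limiting, an additive should enrich the pattern, and the survey should use the buffer that gives the most unique peptides.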